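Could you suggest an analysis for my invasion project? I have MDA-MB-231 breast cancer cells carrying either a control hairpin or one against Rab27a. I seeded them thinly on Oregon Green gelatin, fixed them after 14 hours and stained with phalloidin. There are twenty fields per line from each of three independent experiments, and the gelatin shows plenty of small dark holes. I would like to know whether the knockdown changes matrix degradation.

Holes in gelatin can arise from protease working beneath a cell or from protease released on vesicles, and the second kind can change far more. Since Rab27a affects secretion, scoring only under cells could miss your main effect, while a total per cell would dilute it.

1. Threshold the phalloidin image and fill holes to obtain cell masks.
2. With filenames blinded, count spots inside and outside the masks separately.
3. Report the percentage of cells with underlying spots, inside spots per degrading cell, and outside spots divided by cell-free area (field area minus mask area).
4. Check that cell densities match, then compare each readout across your three experiments.

Incubate a coverslip without cells as your blank. If outside spots do not exceed it, the under-cell readouts suffice.

Otherwise, film both lines on the same gelatin every 10 minutes for 16 hours, because moving cells leave holes behind. If the line with more outside spots is no faster, extra travel is an unlikely cause. Before crediting secretion, look for the protease in conditioned medium and pelleted vesicles.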